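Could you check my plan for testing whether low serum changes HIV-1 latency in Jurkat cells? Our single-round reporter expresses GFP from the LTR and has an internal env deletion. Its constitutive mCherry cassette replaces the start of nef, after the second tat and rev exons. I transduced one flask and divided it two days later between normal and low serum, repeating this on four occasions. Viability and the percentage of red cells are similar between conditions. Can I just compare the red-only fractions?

The standard analysis counts red-only cells as latent, and its weakness is that the vector itself can cause their silence. That can happen when a constitutive cassette sits between the tat/rev coding exons and depletes Tat and Rev. Yours already follows the second exons, the position worth sacrificing Nef for, so that cause is absent.

Unequal infection can also mislead, because the latent fraction shrinks as inoculum grows. Different constructs would need matching for total infection, but each of your pairs came from one transduced flask.

Go ahead as planned. Gate live single cells, set thresholds with untransduced and single-color controls, and divide the red-only count by the count of all red cells. Subtract the normal-serum value from the low-serum value for each occasion. Report the mean difference with a paired confidence interval, using the four transductions as replicates and stating the harvest day.

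Findings on cassette position differ among labs, and no insertion is wholly neutral. You can check yours by looking at its tat and rev RNA relative to its parent, but nothing here calls for rebuilding.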